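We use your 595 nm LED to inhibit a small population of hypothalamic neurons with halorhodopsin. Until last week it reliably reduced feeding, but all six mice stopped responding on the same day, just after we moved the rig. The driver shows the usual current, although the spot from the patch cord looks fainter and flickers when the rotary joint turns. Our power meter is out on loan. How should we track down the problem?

Most likely the move damaged a patch cord or unseated a connector, and too little light is reaching the mice. The flicker points to the rotary joint or its connections, and normal driver current tells you nothing about losses along the fiber.

With the LED off, clean the fiber ends with lint-free wipes and isopropanol, then reseat every connector. If the spot stays faint, rebuild the path one piece at a time at a fixed current. Project each output onto white paper from the same distance and photograph it with locked, unsaturated exposure.

- Connect a spare cord of the same core size and NA directly to the LED. If that is dim too, suspect the LED or its coupling and contact us about repair.
- Substitute each original cord and flex it gently near the ends. Replace any that is dim, flickers or leaks light at one point.
- Add the joint between good cords and turn it. Flicker or a large drop means it needs replacing.

If the joint is at fault, you can run short, supervised sessions with a slack direct cord. Borrow a meter first to match your previous tip power, since bypassing the joint raises output and photographs are only comparative. If feeding is still unaffected at that power, check the mating sleeves and trigger timing, and let the mice habituate to the new location.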